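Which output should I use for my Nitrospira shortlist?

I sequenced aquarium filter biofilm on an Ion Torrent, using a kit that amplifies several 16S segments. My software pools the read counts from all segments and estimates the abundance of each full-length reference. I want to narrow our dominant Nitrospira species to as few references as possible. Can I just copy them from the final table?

**Best answer:** First rerun the whole community on each segment alone, with unchanged settings. Your software fits counts, so an overamplified segment or miscalled bases can pull in additional references. Pooling helps on average, especially with many segments, but one segment may resolve your species better.

For every run, gather all that species' groups of indistinguishable references, split each group's frequency evenly among its members, and rescale to proportions p summing to one. Provisionally use the run with the lowest exp(−Σ p ln p), and report all scores. Narrower does not guarantee correct, so check against the other segments' reads.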